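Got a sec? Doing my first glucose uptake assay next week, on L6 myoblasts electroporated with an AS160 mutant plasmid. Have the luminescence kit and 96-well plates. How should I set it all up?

I'd compare empty vector, wild-type AS160 and your mutant, each with and without insulin, in four to six wells. First check electroporation efficiency with GFP this week, because the assay averages the whole well and untransfected cells dilute any effect. Aim for 60 to 70% or better, and otherwise optimize or sort. If neither is practical and all your plasmids carry neomycin resistance, try G418 on every group from 24 to 48 hours. At 0.6 mg/mL this can enrich RBL-2H3 transfectants, but L6 may differ, so first check the GFP-positive fraction, survival and insulin response.

Seed about 20,000 live cells per well in white tissue culture plates and assay at 48 hours. Serum-starve for 3 to 4 hours, wash twice with warm glucose-free buffer such as KRPH, and add 100 nM insulin in that buffer for 20 to 30 minutes at 37°C. Add 2-deoxyglucose to 1 mM for 10 minutes, then stop, neutralize and detect as the kit directs. A multichannel pipette keeps the timing even.

Include wells without 2-deoxyglucose and wells with 20 µM cytochalasin B for background, plus parallel wells for cell number and an expression blot.

Do a practice plate with untransfected cells, since myoblasts often give only about a 1.5-fold insulin response. If your mutant is AS160-4P, expect it to blunt that increase. If the window is too small, L6-GLUT4myc cells usually respond better and let you score surface GLUT4 in individual transfected cells.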